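Does an unremarkable culture mean that nothing has infected it? Vaccine vectors based on mild Newcastle disease virus are counted by the damage they do to cells. Some cell lines become infected with only subtle changes, so the count comes out too low.

Fly geneticists meet something similar when mapping gene silencing with a fluorescent reporter. Certain ovary cells stay dark yet lose the targeted protein, probably because silencing takes less activity than visible fluorescence does.

In each case, being seen takes more than being active.

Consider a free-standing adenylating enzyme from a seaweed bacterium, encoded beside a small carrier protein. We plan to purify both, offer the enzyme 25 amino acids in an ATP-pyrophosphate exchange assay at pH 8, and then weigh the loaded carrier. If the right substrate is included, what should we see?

A peak is likely, but this assay too sets an additional hurdle. Adenylation stands for infection or silencing, and its reversal for damage or glow. A working fungal domain can give no exchange, probably because it scarcely reverses. Suspect that possibility here, since a blank could wrongly condemn the enzyme or panel.

Better viewing conditions cannot reveal a back reaction that is absent, so change the chemistry. If exchange is blank, rescreen all 25 by trapping the forward product with 150 mM hydroxylamine for 16 hours. After acidic ferric chloride, a hidden substrate should exceed controls at 540 nm. Load the carrier with roughly two equivalents of amino acid and ATP, as repeated attachment can mask the expected gain of one amino acid minus water.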